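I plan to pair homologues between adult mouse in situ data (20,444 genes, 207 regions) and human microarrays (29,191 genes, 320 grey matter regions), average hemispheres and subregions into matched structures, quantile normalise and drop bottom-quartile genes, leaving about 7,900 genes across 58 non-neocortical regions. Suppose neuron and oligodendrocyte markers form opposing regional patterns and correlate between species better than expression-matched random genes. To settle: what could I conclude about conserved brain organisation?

I could conclude that these non-neocortical regions share a broad neuron-versus-oligodendrocyte expression axis in mouse and human, most simply explained by conserved regional differences in cell composition.

Tissue measurements mix cell types, so neuron-rich and heavily myelinated structures should have opposing marker profiles. Outperforming matched random genes shows that expression level alone does not explain the agreement.

Could filtering and merging have distorted this? Averaging blurs fine detail, but broad composition differences survive it, and 7,900 genes sample them amply. The pattern evidently remains, and processing applied equally to markers and controls is unlikely to have created it. The conclusion stands for the 58 matched structures.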